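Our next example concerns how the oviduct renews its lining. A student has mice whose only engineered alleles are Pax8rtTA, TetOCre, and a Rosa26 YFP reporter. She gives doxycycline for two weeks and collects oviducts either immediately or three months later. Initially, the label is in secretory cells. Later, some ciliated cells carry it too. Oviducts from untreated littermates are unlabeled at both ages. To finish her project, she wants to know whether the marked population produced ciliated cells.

You may remember that this driver can get people into trouble. It recombines in the epithelium of the thymus with no drug present, however quiet the oviduct looks. When that event shuts down the RB family, the epithelium proliferates and the thymus can grow until the animal cannot breathe. Anyone planning that cross must look at untreated thymus.

Now look at what Cre does in her animals. It turns on YFP, and that is all. She probably has some yellow thymic cells, but they carry no mutation that would make them expand, and they do not supply the lining of the oviduct. Her conclusion depends on whether oviduct cells acquire label without induction, and her untreated littermates address that at both ages.

So she should analyze this as an ordinary lineage trace. For each mouse, she divides the number of YFP-positive ciliated cells by the number of all YFP-positive epithelial cells. She then compares the two collection times, treating the mouse as the replicate. A rise supports descent from the marked population, and she can report it that way.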